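In Plasmodium falciparum edited with pDC2-type plasmids encoding 3xHA-tagged Cas9, recovered parasites can still express Cas9 after a five-day drug selection has ended. On anti-HA Western blots of their schizonts, the Cas9 construct gives two bands, at about 168 and 95 kDa. The untransfected parent lacks the construct, so the usual comparison with it makes both bands look specific. For an HA-tagged target of roughly 90–100 kDa, you could mistake the smaller band for your protein or judge a successful knockout incomplete.

Both bands occur even when Cas9 is the only HA-tagged protein. The larger matches full-length Cas9. The smaller is possibly a breakdown product, although it could be made as a shortened protein. Why expression persists after selection is unknown.

Check your plasmid map first. If you are still designing the line, avoid the shared epitope by using untagged Cas9 or a different tag on the target. The parent remains an adequate control when the line never received HA-tagged Cas9, has verifiably lost it, or is probed for an epitope that Cas9 lacks.

If Cas9 and your target both carry HA, expect the extra bands in uncloned lines. Whether they persist after cloning, negative selection or long culture is not established, nor is the smaller band's size with other constructs, stages or species. Use the following controls in those cases too.

For a floxed target whose HA tag is removed by excision, compare rapamycin-treated and DMSO-treated samples and confirm excision by PCR. The target band disappears after excision while the Cas9 bands remain, which distinguishes even a target running just above 95 kDa. Leave the Cas9 bands out when quantifying depletion. Check whether your gel separates the target from the smaller band. If they overlap, try a longer run first, then a target-specific antibody or another tag.

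Whenever Cas9 and the target share HA, load a line whose only HA-tagged protein is the same Cas9 beside the parent and the edited line. Image the whole membrane and confirm that this control shows the 168 kDa band. Assign a band to your target only when it is absent from both controls and, if the tag is floxed, lost on excision.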